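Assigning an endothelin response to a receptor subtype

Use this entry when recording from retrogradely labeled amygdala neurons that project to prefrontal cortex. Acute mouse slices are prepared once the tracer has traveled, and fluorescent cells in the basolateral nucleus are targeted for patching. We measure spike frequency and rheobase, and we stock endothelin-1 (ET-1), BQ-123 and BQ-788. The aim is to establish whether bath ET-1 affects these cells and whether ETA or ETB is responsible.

1. Do not start by silencing cells with nanomolar ET-1 and rescuing them with a blocker. Such doses contract vessels within the slice and disrupt the recording until action potentials vanish. Antagonists also act on those vessels, so rescue would not identify a neuronal receptor.
2. Dilute 100 nM ET-1 by 1:500 into bath solution to obtain 200 pM. This usually permits recordings longer than half an hour, with firing reduced only in part.
3. Verify under the microscope that a large local vessel keeps its diameter and the tissue stays still. Series resistance should drift no more than 15% over 30 minutes. Otherwise, try 100 or 50 pM in another slice. Support for this limit is thin, and the interval from 200 pM to 1 nM is uncharted.
4. Compare ET-1 with equally timed vehicle, using half-second pulses spanning 0 to 500 pA. Confirm that enough current still evokes spikes, because total failure suggests artifact or damage.
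5. At that same dose, test 1 nM BQ-123 for ETA and 2 nM BQ-788 for ETB. Also apply each alone, since BQ-788 can raise firing by itself.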